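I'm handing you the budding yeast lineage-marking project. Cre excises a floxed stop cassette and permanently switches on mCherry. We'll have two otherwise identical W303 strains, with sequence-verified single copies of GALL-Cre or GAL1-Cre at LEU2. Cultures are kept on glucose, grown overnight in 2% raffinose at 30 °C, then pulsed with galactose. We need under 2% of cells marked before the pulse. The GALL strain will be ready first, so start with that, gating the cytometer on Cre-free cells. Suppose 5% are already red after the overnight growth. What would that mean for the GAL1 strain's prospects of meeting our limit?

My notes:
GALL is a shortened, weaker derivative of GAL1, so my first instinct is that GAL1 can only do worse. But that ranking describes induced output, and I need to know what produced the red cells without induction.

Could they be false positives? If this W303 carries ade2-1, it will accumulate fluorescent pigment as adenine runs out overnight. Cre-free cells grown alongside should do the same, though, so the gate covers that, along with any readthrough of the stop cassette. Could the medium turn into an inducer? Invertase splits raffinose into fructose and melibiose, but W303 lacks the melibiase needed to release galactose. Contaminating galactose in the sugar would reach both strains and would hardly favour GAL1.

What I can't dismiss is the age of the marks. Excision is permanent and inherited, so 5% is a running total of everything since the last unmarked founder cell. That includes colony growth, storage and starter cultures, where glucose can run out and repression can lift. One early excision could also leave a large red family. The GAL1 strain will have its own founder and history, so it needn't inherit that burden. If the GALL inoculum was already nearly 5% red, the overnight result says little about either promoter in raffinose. If it was clean, GALL is escaping Gal80, and I need to ask whether the intact promoter would share that fault. Removing binding sites changes the arrangement on which repression depends, so I can't assume that the weaker promoter is the tighter one.

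That is as far as logic takes me. It has been found experimentally that GALL tends to leak more in raffinose than full-length GAL1, even though its induced output is far lower. Losing one of two neighbouring Gal4 sites probably weakens Gal80's hold. The evidence is modest and comes from fluorescence, which can miss the rare bursts that Cre records permanently.

On either history, 5% with GALL is no reason to give up on GAL1. I expect it to mark fewer cells, without being able to promise under 2%. I'll test it from fresh colonies, running both the glucose inoculum and the raffinose overnight through the cytometer, and let its own pre-pulse fraction decide.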